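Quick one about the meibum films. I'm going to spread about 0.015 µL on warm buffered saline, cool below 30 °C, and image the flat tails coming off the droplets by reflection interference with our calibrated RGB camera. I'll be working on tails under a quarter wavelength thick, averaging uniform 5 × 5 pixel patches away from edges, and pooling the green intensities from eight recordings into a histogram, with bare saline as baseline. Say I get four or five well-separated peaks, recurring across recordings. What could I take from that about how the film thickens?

For a lipid film on saline, reflectance rises steadily with thickness up to a quarter wavelength within the film, roughly 90 nm for green light. Provided that is the limit you mean, each intensity corresponds to one thickness.

Could using green alone create the peaks? That would require the response to flatten or fold at several thicknesses, but over this range it is smooth and monotonic. Red or blue would shift the peak positions while showing the same levels. Flattening near zero thickness and the first maximum could pile up values at the ends, but could not generate four or five separated peaks.

Choosing uniform patches favours plateaus, but it cannot make them share particular heights. Arbitrary thicknesses would fill in the histogram, and exposure differences would not give the same set of peaks within separate recordings.

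You could reasonably conclude that the cooled tails take discrete, preferred thicknesses and so thicken in steps, consistent with stacked lipid layers. Convert the peaks to thickness using the saline baseline and an assumed refractive index before comparing spacings, because intensity is nonlinear in thickness. Near-integer multiples of one increment would support a repeating lamellar unit, though they would not establish its molecular arrangement.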